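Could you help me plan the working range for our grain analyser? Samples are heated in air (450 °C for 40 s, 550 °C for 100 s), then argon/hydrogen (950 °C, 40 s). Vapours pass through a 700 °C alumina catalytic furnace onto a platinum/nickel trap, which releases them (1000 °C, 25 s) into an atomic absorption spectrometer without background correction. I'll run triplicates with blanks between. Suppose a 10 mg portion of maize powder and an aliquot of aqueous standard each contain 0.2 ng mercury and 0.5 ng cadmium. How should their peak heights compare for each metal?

My first concern is smoke, since without background correction any scattering would count as metal. But 10 mg is a small load, the air stage and hot alumina oxidise the organic matter, and those products pass through before the trap is fired. I expect little to remain during measurement.

Could the maize change how much metal reaches the trap? Mercury leaves during ashing, while cadmium largely stays until hydrogen reduces and vaporises it at 950 °C. Maize leaves only roughly 0.15 mg of ash, with little chloride to encourage early cadmium loss, so I see no strong reason for substantial loss or retention. Grain and solution may release their metals at different rates, but the trap erases that history. Both peaks take their shape from the same 1000 °C release.

I therefore expect approximately equal peak heights for maize and standard for each metal, roughly within 10%, although mercury and cadmium will have different sensitivities. Your amounts correspond to 20 µg/kg mercury and 50 µg/kg cadmium. I would start with aqueous curves spanning about 0.05 to 0.5 ng mercury and 0.1 to 1 ng cadmium, use their linear portions, and confirm recovery with a grain reference material.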